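A good RNA yield from worms might persuade you that all is well. Yet warming them in detergent and protease to open the cuticle leaves that plentiful RNA fragmented, probably because their nucleases keep working during the slow lysis.

Likewise, a shortened protein can seem unable to bind its partner when it has really been degraded, possibly by the proteasome, during hours in cold cell extract. Both samples go on changing after we think we've stopped them.

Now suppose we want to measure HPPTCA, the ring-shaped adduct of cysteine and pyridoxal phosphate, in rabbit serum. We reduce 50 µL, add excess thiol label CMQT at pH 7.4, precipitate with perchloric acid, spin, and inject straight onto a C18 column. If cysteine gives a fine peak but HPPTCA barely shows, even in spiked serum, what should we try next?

Notice that reagent and analyte are still together after our supposed stop. Such mixtures can keep making product, so the signal depends on when we look. Unlike the RNA fragments, though, this product is what we want, and looking early could make us abandon a workable assay.

In plasma, leftover CMQT labels HPPTCA slowly after acidification, probably as acid opens the ring. The peak grows for about five hours and then holds, while cysteine barely changes. For rabbit serum that's only a suspicion, so test it. Keep an acidified preparation at room temperature, without neutralising it or removing CMQT. Inject hourly and again tomorrow. If the peak climbs and levels off, hold every sample and calibrator that long.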